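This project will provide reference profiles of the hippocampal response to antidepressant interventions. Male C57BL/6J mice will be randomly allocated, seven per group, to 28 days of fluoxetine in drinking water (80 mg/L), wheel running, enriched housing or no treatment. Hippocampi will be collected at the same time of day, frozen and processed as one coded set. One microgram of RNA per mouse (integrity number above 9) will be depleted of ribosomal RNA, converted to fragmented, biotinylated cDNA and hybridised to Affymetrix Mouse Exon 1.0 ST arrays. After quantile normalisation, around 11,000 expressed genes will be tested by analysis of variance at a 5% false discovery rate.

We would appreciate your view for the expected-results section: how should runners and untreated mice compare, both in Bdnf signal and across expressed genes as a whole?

Sustained running increases hippocampal Bdnf expression, particularly in the dentate gyrus. Sampling the whole hippocampus dilutes regional responses, and most transcripts serve functions that exercise changes little, so modest, selective effects are expected.

Could labelling, hybridisation or signal processing create the differences? They would have to affect runners differently from controls. Here, equal amounts of intact RNA from randomised mice are processed as one coded set, and each gene is compared on the same probes, so technical biases are shared. Quantile normalisation is appropriate when most genes are stable. Arrays tend to compress fold changes, which would understate a real response. There is no good reason to expect an artefactual group difference.

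The section should predict a higher Bdnf signal in runners, roughly 1.2 to 1.5 times the untreated level, although a rise at the low end may miss the false discovery threshold with seven mice per group. Across the 11,000 genes, the profiles should be very similar, with log ratios centred on zero and a small minority shifted up or down, mostly by less than twofold.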